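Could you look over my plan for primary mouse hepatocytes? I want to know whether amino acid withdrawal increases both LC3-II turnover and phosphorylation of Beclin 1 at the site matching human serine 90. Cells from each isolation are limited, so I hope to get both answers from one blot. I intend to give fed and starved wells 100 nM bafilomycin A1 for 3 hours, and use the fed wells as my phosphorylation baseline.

Take your baseline from cells without bafilomycin. In fed HeLa, MCF7 and U2OS cells, that exact treatment induces S90 phosphorylation, so your planned reference could hide part of the starvation response. Whether hepatocytes behave alike is unsettled, so start with four wells: fed and starved, each with vehicle or drug. Comparing phospho-S90 over total Beclin 1 in the two fed wells checks for the effect in your cells. Read LC3-II turnover from each drug and vehicle pair, and measure starvation signaling between the two vehicle wells.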